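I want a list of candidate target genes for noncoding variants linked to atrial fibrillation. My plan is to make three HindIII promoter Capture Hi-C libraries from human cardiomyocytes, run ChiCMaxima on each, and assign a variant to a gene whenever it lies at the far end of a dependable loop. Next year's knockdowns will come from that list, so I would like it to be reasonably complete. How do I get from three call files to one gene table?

Most people would intersect the files on fragment IDs. That would cost me genes: peaks often recur a fragment or a few away, and ChiCMaxima's exact agreement is under 10% even with good libraries. GOTHiC would agree more, but its loops needn't be better.

So I'll measure from each call to the nearest one for that bait in each other replicate, and tabulate agreement at identical fragments, 2.5 kb and 20 kb. Labs get different results here, so I need my own control. I'll shuffle one replicate, preserving calls per bait and the distribution of bait distances, and ask what share of calls lacking an exact match gains a partner in real versus shuffled data.

Even at 20 kb, half or more may stay unmatched between two replicates. A match that wide also links a gene only to a region, so singling out the variant's enhancer will take fragment-level evidence.

If the real gain resembles chance, I'll stay exact. If it is much higher, I'll narrow from 20 kb to the smallest window retaining most of it, require support in all three libraries, and assign genes from those loops.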